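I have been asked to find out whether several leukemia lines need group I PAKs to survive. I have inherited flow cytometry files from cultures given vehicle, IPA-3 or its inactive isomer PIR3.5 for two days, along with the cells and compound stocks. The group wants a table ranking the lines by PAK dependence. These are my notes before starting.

Each death count arises from how much compound entered the cells and everything it did there. PIR3.5 spares PAK but can still kill. In HL-60, I should expect 20 μM to kill most cells by 48 hours, against roughly a third for IPA-3. That behavior is unexplained and thinly documented, so I need my own check.

First I'll compare vehicle with both compounds at 5, 10 and 20 μM in every line, fixing density and duration. Where PIR3.5 stays near vehicle, shared redox toxicity is less likely. Where it kills, I'll report that without subtracting it or calling IPA-3 off-target.

My ranking could also just reflect accumulation, which varies with line and density. I'll read unstained cells after one hour (405 nm excitation, 450 nm emission) and calculate (treated mean fluorescence − untreated mean fluorescence) / diameter³.

Before labeling any line PAK-dependent, I need reduced PAK phosphorylation at two hours, plus an unrelated inhibitor or depletion that suppresses activity comparably and reproduces the death.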